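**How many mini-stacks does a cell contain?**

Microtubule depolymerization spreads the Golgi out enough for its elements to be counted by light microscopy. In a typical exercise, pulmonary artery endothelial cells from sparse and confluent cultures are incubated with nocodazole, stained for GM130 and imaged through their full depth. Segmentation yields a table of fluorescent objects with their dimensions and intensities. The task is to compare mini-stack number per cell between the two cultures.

Counting table rows is likely to give too low an answer, because dispersal can leave stacks joined two by two. Where half the objects are such doublets, a plausible proportion in endothelium, the tally misses a third of the stacks and overstates content per stack by about half. Unequal pairing could also create a false difference between cultures.

Use length to decide how much each object contributes. Deconvolve the images, preserve touching doublets as single outlines, and record the long axis L. Take the unit length l as about 0.6 μm until it can be measured locally, preferably in electron micrographs. Then sum over all objects:

Mini-stacks per cell = Σ max(1, round(L/l)).

Use this same total as the denominator for any per-stack amount. Examine short, doubly bright objects, which may be doublets seen end-on, and objects scoring three or more, which may reflect crowding.

The extent of pairing is unsettled, and observations elsewhere are mixed. Determine the doublet fraction separately for each culture, and validate some assignments by electron microscopy.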